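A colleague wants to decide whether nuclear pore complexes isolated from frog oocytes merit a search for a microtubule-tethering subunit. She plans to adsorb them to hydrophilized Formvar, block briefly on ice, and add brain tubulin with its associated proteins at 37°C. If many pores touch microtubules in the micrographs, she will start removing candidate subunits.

Contacts alone cannot justify that search, because polymerizing microtubules cling even to empty Formvar after a quick cold block. She needs parallel grids carrying pore-sized latex beads. Block both sets on ice with serum and albumin, then for 15 minutes at 37°C with 10% goat serum containing 1:100 protease inhibitors. This lowers the background, and the beads estimate what is left. After excluding pore-like particles also seen in tubulin alone, she should compare the fractions touching microtubules. She should start removing subunits only if the pores clearly outscore the beads.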